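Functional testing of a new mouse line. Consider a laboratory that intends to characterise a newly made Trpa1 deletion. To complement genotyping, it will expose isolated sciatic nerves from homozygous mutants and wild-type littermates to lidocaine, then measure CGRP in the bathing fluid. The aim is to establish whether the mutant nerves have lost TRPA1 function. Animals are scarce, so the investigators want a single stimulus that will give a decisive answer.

Stimulate with 10 mM lidocaine. At this concentration, a nerve without TRPA1 releases only about a tenth as much CGRP as a normal nerve.

It is tempting to use 30 mM to make the most of scarce tissue, but doing so reduces wild-type release. It also evokes release by a route independent of both TRPA1 and TRPV1, so that even nerves lacking both channels look much like controls. A successful deletion would appear to have failed. Undiluted 1% and 2% clinical preparations are stronger still and should not be substituted.

The procedure is as follows.

1. Dissolve lidocaine hydrochloride in synthetic interstitial fluid, using 2.89 mg/mL of the monohydrate or 2.71 mg/mL of the anhydrous salt. Adjust the pH to 7.4.

2. Check the setup on a few wild-type and TRPA1/TRPV1 double-knockout nerves. Strong release should almost disappear in the double knockouts. If it does not, recalibrate the concentration. Where those animals are unavailable, try 10 μM BCTC together with 50 μM HC030031 on wild-type nerves, although blockers give less assurance than genetic controls.

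3. Equilibrate mutant and littermate nerves at 32°C, then collect a five-minute baseline sample from each in drug-free fluid.

4. Transfer each nerve to the same volume of lidocaine solution for one five-minute stimulation at 32°C.

5. Assay CGRP in both samples and subtract the baseline from the stimulated value.

6. Compare the genotypes. A reduction of roughly nine-tenths is what complete loss of TRPA1 produces. Loss of TRPV1 has a similar effect, so read the result together with the genotyping.

If the allele might retain some activity, include a known partial inhibition to establish that the assay can resolve an intermediate response. For this homozygous deletion, test mutants and littermates side by side at 10 mM.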